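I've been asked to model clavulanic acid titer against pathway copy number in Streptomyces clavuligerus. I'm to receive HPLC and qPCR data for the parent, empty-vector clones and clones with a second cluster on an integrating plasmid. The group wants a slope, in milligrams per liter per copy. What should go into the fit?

Every added copy also sits somewhere new, so my slope would mix dosage with relocation. A relocated cluster alone can supply the whole gain in some producers. Labs disagree, so I need to test ours.

I'll request independent clones with the construct's genes deleted from the native locus and one verified copy at the integration site, fermented beside the others. Their titer minus the empty-vector titer gives the relocated construct's contribution. Two-copy titer minus theirs gives the benefit of keeping the native copy. I'll fit those separately and base any dosage claim on the second.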